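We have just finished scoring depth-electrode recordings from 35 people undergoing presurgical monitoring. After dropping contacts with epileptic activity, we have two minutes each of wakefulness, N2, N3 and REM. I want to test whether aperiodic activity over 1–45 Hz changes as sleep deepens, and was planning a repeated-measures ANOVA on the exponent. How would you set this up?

Build the main test around knee frequency, where the spectrum starts falling. It should be highest awake and far lower in N3 than in N2 or REM. With that bend fitted, the exponent is higher awake but practically level across sleep, reproducing neither the broadband nor the 30–45 Hz slope order. Your ANOVA could thus be significant through wakefulness alone.

First view the log-log spectra. Then fit log10 P = b − log10(k + f^χ) plus peaks twice, once with k free and once with k = 0.

Within each stage, compare BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, and p is three per peak plus three with a knee or two without. Expect the knee version to score a few points lower. R² helps little, since false peaks can absorb curvature.

Next calculate k^(1/χ), flag out-of-range values, and run your stage contrasts on patient summaries. Report both exponents alongside. Exact equality of χ during sleep is unproven, so assess it with an equivalence margin fixed now.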